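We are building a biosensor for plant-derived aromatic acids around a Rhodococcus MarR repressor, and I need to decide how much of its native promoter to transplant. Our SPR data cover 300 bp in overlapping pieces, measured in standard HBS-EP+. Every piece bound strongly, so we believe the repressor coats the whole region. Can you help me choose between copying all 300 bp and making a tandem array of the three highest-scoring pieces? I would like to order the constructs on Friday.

The usual approach is to rank the pieces by response and build from the winners, but that ranking may say little about operator position. SPR measures bound mass, and your buffer lacks reductant. With just one cysteine per chain, an oxidized MarR repressor can light up an entire promoter, probably as disulfide-linked multimers. Hold the order until you have a map from reduced protein.

1. Inspect the protein sequence. Any cysteine makes this test worthwhile, whereas having none rules out disulfides.
2. Pre-reduce your stock, and include 1 mM TCEP in any new purification.
3. Rerun the original screen with **fresh 1 mM DTT in both running buffer and protein dilutions**. Keep the base recipe at 10 mM HEPES, pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20. Do not yet lower the protein concentration, add salt or introduce competitor. If most pieces fall silent, the apparent coating was probably due to oxidation.
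4. Run reduced, untreated and peroxide-treated protein on nonreducing SDS-PAGE, and look for upper bands that disappear with reduction. The effect is not known to be general, so verify it in your preparation. If reduction alters nothing, examine aggregation, charge-driven binding and adsorption to the surface.
5. Map in DTT at 10, 100 and 1,000 nM, with unrelated DNA as a control. The top concentration helps reveal weak sites.
6. Score reference-subtracted signals near the end of injection as %Rmax = 100 × response/[captured DNA response × (dimer mass/probe mass) × 0.78]. Scores well beyond 100% suggest multimers or additional sites.
7. Truncate and align the selective pieces, and design your constructs around the site they define.

Compare both redox states, since some MarR proteins instead release DNA when oxidized. Large oxidized signals alone do not mean that your sensor will repress more tightly or respond to oxidants in cells.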